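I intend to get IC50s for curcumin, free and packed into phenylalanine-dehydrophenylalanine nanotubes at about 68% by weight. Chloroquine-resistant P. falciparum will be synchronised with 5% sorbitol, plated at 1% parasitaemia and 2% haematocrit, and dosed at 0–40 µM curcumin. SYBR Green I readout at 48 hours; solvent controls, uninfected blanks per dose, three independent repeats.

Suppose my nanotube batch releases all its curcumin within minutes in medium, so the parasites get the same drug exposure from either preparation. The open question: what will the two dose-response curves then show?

Let's imagine that we get a misleading difference between the curves while every control looks fine. What could we have missed? Solvent controls contain no peptide, and uninfected blanks cannot report growth, so neither would reveal the carrier harming parasites or their red cells.

How much carrier is there? At 40 µM we have about 15 µg/ml curcumin, so 68% loading brings about 7 µg/ml peptide. Near a plausible IC50 of roughly 5–10 µM, that falls to 1–2 µg/ml. To shift the curve, this small dipeptide, with no overall charge, would have to be appreciably antimalarial or haemolytic at roughly 3–6 µM. That is unlikely, and matched empty tubes would check it cheaply.

We might also worry about curcumin's colour and fluorescence disturbing SYBR Green. Our per-dose blanks remove added fluorescence, though not quenching, but equal amounts of released curcumin should quench both series equally.

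So we expect the two curves to overlap, with IC50s indistinguishable within assay error when plotted against actual curcumin concentration. Release within minutes leaves the tubes no sustained delivery or protection to offer over 48 hours.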